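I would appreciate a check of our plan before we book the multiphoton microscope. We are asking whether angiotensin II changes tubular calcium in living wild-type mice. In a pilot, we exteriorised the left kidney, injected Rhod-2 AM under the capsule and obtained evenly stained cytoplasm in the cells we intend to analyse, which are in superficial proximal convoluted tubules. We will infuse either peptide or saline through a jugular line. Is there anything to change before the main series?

Keep your subcapsular injection. That route becomes a problem when the target is the collecting duct, which stays nearly unlabelled even if dye export is inhibited and therefore needs tubular or interstitial micropuncture. You are measuring proximal tubules, which load from under the capsule, as your pilot shows. Puncturing them would add effort and a risk of injury for no clear gain.

Allow about 30 minutes for de-esterification. Confirm the segments by their early filling after an intravenous filterable tracer, and outline cells whose cytoplasm is brighter than in unstained tissue. Leave out injured cells and any with a speckled mitochondrial pattern.

Acquire about one frame per second, with matching durations before and during infusion, and make sure that an untreated preparation holds its signal for that long. Subtract background and divide each trace by its resting fluorescence. Average the changes within each mouse, then compare the peptide and saline groups. Angiotensin II can alter filtration, so watch lumen width and focus as you record. End with a positive control such as local ATP.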